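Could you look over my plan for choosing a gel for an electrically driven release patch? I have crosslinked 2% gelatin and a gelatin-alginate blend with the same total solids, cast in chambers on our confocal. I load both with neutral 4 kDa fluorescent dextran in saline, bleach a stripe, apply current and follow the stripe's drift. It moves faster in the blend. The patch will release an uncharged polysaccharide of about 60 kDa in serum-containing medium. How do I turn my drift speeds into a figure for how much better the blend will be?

You need drift measurements near 60 kDa in both gels first. A bleached stripe follows the dextran, which need not keep pace with the water even at 2% solids. Hindrance may not cancel in a ratio, because equal solids can form different pores. In crosslinked gelatin, a large dextran can have about half the mobility of a small one, while with an anionic polymer present it can be the faster of the two. Your present ratio could be off severalfold.

1. Load separate chambers of each gel with neutral 4, 10 and 70 kDa dextran, using at least three chambers per combination.
2. Equilibrate them in your serum-containing medium, since serum can lower mobility substantially.
3. Measure the resistance R across each gel's length L, and calculate the field at current I as E = IR/L. Equal currents need not give equal fields.
4. Follow the stripe's center with the field on, then for an equal time with it off. Calculate apparent mobility as μ = (v_on − v_off)/E.
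5. Plot μ against size for each gel, allowing either slope, and report a blend-to-gelatin ratio at each size.
6. For each gel, calculate S = μ_large/μ_small. Since ratio_large = ratio_small × S_blend/S_gelatin, one ratio serves both sizes only if the S values agree within error.

Choose your gel on the 70 kDa result, and call it tracer transport if mobility varies with size. Should the large dextran run faster, check it for residual charge, but do not assume an artifact. Exclusion from slow, narrow pores is a possible, unconfirmed explanation. Recheck resistance during long runs, as a rise may mean that alginate is escaping.

The evidence for reversal is narrow and concerns polyacrylate blends, and results differ between labs. Your own size series will show whether alginate behaves that way.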